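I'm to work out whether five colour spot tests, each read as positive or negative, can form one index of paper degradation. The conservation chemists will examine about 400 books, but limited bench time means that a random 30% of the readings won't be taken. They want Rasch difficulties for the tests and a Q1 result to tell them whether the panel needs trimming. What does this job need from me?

A rushed report could condemn a perfectly good panel. Plugging this many holes with rounded Rasch predictions makes Q1 reject a true model more often than not, random holes included. That's known for simulated five-item scales, so I'll simulate our panel with and without deletions to check.

Fitting only real readings by marginal maximum likelihood keeps rejection much nearer nominal. So does drawing positives with probability 1/(1 + exp(difficulty − degradation)), although that compresses the difficulties. I'll report the fit to real readings, and use draws to recheck misfit before trimming anything.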